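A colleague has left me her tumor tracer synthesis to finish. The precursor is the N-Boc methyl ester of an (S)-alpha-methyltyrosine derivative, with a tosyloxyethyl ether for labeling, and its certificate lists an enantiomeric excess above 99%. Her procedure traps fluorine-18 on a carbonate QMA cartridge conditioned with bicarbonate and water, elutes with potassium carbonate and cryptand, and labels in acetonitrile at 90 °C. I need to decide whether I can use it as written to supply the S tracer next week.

Could anything here change the configuration? Heated fluorination racemizes an amino acid ester when base removes the proton at its alpha carbon, giving a flat enolate that can be reprotonated from either face. Ordinary N-Boc methyl esters are very vulnerable to this, and with one of those I would ask for bulkier protecting groups before starting.

This compound, however, is an alpha-methyl amino acid. Its only stereocenter carries a methyl group where the proton would be, so it cannot enolize there. However basic the cartridge eluate is, that route to the R enantiomer is closed. Making an N-trityl tert-butyl ester or changing the eluent would take time and bring no stereochemical benefit.

I will follow her procedure as written, conditioning the cartridge as usual, eluting with carbonate and cryptand, drying the fluoride, and labeling at 90 °C. After deprotection and purification, I will run our normal checks of identity, radiochemical purity, and residual cryptand and solvents. The tracer should retain the enantiomeric excess of its precursor, so I can book the hot cell.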